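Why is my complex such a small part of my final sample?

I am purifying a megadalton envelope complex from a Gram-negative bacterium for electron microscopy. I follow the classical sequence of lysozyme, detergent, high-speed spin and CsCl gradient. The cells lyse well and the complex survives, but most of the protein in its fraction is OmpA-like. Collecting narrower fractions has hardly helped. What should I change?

Best answer: Move the lysozyme later. Cells can lyse while retaining peptidoglycan fragments, which probably bundle OmpA-like proteins into particles that band alongside your complex.

Extract with detergent, clarify, and ultracentrifuge (about 140,000 × g, 40 minutes). Take up the pellet in pH 7.5 Tris containing 500 mM NaCl, 1% dodecyl maltoside, protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme. Give the exposed wall 15 minutes at 37 °C, then ultracentrifuge again. The unbundled proteins should remain in solution, so load only the pellet onto CsCl.

This has little formal testing, so run both orders side by side.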